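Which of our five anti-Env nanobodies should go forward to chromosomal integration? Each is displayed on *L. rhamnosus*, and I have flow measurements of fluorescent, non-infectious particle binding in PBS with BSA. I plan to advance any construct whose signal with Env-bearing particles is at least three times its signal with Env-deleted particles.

Remeasure before discarding anything. Env-deleted particles can exaggerate background, probably because their producer-cell glycoproteins bind bacterial lectins, so good constructs could miss your cutoff. Unless a nanobody recognizes mannose, add 50 mM methyl-α-D-mannopyranoside during binding. This should lower that background severalfold while preserving capture. Test both p24-matched particle types on every candidate and an empty-vector strain. Because supporting evidence is slim, include sugar-free tubes to verify the effect. Then rank candidates by their Env-bearing signal minus the empty-vector strain's Env-bearing signal, both measured with sugar.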